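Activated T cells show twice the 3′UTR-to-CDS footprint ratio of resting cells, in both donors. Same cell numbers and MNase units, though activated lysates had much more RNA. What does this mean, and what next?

The likeliest explanation is that the activated samples were underdigested. With more RNA and the same MNase units, they received less enzyme per microgram. MNase removes 3′UTR footprints more readily than CDS footprints, so milder digestion can raise the ratio by itself. Both donors share that confound, so their agreement doesn't establish a biological effect.

First compare read lengths in your existing data. Longer CDS footprints in activated cells would support underdigestion, as would a difference that shrinks when you compare matched lengths. Check the ratio gene by gene too, using only UTR regions expressed in both states and excluding about 30 nt after the stop codon. Activation changes transcript abundance and shortens many 3′UTRs, which can distort a pooled ratio.

Then repeat with equal RNA amounts in equal volumes, measured with an RNA-specific dye, keeping buffer, calcium, time and temperature identical. Digest both states at half, one and two times the resting samples' original units per microgram. Resting cells yield little, so dilute the activated lysate to match, using lysis buffer because higher salt can also preserve 3′UTR footprints. These salt and digestion effects vary between labs, so use the dose series to check the sensitivity of your own samples.

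If the ratios converge, it was digestion. If the gap persists across doses, confirm it with gradient-purified monosomes, another donor and RNase I, bearing in mind that RNase I can leave far fewer 3′UTR reads in both states. In-frame reads ending at the next stop would suggest readthrough, unphased ribosome-sized reads just past the stop would suggest incomplete recycling, and isolated peaks of unusual length would suggest RNA-binding proteins.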